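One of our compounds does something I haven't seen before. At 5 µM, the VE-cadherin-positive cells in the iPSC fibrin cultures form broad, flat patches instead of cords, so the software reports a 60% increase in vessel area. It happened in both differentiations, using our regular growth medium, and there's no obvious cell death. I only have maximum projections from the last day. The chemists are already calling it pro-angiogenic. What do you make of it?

I wouldn't call it pro-angiogenic yet. Most likely the endothelial cells are spreading as a sheet instead of forming cords, which inflates projected area without making more vessels.

My first suspect is fibrin breakdown, letting cells settle and spread on the well bottom, especially if your medium has no antifibrinolytic. Next is a direct effect on adhesion or contractility, as ROCK inhibition or raised cAMP can cause. The third is extra endothelial proliferation or differentiation. Projections can't separate these, and can also make dilated vessels look flat.

For now, reanalyse your images for skeleton length, branch points and width. If any plates survive, look for thinned gels and take confocal stacks with a nuclear stain. A single layer on the plastic suggests gel loss, sheets on or within intact gel suggest altered morphogenesis, and hollow structures mean dilation.

Then run vehicle and 0.5, 1.5 and 5 µM, with and without aprotinin at about 100 KIU/mL, imaging daily and keeping the stacks. If aprotinin restores cords, fibrinolysis is the likely explanation. If patches persist, count ERG-positive nuclei and add an EdU pulse to distinguish more cells from bigger ones, with 10 µM Y-27632 and 8Br-cAMP as comparators.

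If your medium contains VEGF and FGF2, also test compound and vehicle without them, checking that your controls still form networks. 8Br-cAMP can produce sheets that depend on these supplements, and your compound may too. A match would justify measuring cAMP, though it wouldn't prove the mechanism.

Tell the chemists it reproducibly changes endothelial morphology in this medium and is worth pursuing. Their label would need more sprouts with lumens, ideally in a fibrin bead assay.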